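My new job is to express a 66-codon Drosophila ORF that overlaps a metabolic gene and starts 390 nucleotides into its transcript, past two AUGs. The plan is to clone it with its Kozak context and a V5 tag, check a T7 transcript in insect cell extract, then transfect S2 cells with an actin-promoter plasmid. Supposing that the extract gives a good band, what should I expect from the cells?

I notice that I'd be shortening a message, then using its behaviour in one setting to predict another. Start-codon recognition can draw on sequence well upstream, and the need for that sequence can differ between a tube and a cell. There is no known mechanism from which I could work out when.

Here the missing piece is most of 390 nucleotides, and the extract might not miss it at all. The S2 cells could still scan past my start and give a blank lane. Having seen the protein made in vitro, I'd probably go hunting for a protease. The cells may equally be fine: the evidence concerns one human gene, and I can only suspect it in flies.

So the extract gives me a size marker and no forecast. A native leader can improve expression from DNA despite its upstream AUGs, while helping less with transfected mRNA and actually lowering cell-free output. I'll build the planned plasmid, a second with all 390 nucleotides, and a third with that leader's two AUGs mutated. All three will go into S2 cells, for blots and RT-PCR from the same transfections. If the leader matters here, I expect the AUG-free version to give the most protein, and I'll carry that one forward if it does.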